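A component needed only under strain looks dispensable in an easy test. In DNA repair rebuilt from purified proteins, a mutant that fails in cells can work normally at ordinary salt levels. Slightly more salt exposes its defect while sparing the normal protein, possibly because weakened contacts between proteins no longer hold.

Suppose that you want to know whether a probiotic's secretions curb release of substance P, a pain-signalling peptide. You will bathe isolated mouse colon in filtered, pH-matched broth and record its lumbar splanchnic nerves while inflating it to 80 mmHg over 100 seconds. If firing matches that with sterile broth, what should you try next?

Here too, everything rests on one short test, which may never call on the process of interest. The quick inflation corresponds to the forgiving salt level, and could get a useful strain discarded. Such ramps evoke firing with no detectable substance P component, probably because they end before much is released.

Change the stimulus before changing the probiotic. Record two reference ramps to 40 mmHg at 1 mL/h, treat, then fill at that rate to 120 mmHg, taking about ten minutes. Normalise firing to the second reference. Roughly a third of this response depends on substance P, so include a group given its receptor blocker aprepitant (10 µM), and trust a negative only if that group's firing falls.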